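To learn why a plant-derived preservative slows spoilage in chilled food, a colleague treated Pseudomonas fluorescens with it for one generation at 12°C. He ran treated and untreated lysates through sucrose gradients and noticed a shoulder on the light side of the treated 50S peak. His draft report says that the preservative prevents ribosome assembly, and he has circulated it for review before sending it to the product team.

The shoulder lies where a precursor would, but an injured cell may put material there as well. In E. coli, about a generation with vancomycin at 15°C can yield a particle around 40S without the drug targeting ribosomes. The lysis explanation is tentative, and whether Pseudomonas behaves alike needs checking.

I would rerun this with vehicle, a translation inhibitor and a cell-wall antibiotic active against his strain, after measuring inhibitory concentrations at 12°C. He should be prepared for the wall antibiotic to produce a shoulder of its own. After confirming uridine uptake, he should add radiolabeled uridine at treatment and harvest at roughly 1%, 15% and 100% of a generation, watching turbidity and RNA leakage. Only harvests before lysis or a wall-control peak should carry the argument.

The shoulder counts as a precursor if it labels promptly, holds immature 23S rRNA and assembly factors, and converts to mature particles during a drug-free chase with 1000-fold unlabeled uridine. Until then, and until translation is shown to be unaffected, the report should claim only an altered profile.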